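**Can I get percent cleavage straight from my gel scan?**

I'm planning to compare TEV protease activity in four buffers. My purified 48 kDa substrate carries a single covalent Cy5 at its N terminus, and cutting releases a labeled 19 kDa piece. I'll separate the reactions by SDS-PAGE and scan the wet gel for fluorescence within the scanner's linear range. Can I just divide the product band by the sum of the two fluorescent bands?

**Best answer:** Yes. That calculation needs an independent check when the bands come from a Western blot, where an antibody can report a protein and its fragments unequally even though they all contain its epitope. Your readout involves neither an antibody nor a membrane. Each intact molecule carries one dye, as does each labeled product, so shares of fluorescence represent shares of molecules without any correction for size. Subtract local background, calculate 100 × product / (product + intact) for each lane, and use those percentages to pick your buffer.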